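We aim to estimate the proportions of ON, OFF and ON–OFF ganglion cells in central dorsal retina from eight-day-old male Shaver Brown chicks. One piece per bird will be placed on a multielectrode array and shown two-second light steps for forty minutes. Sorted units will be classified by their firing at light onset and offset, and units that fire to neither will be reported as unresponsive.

Each piece will be cut 2–3 mm across with every corner rounded and no folds, carried on a spoon, and trimmed of forceps damage in the chamber. An ordinary square would put the counts at risk, because chick retinal corners tend to start spreading depression. The wave can suppress the whole piece in a minute or two, placing healthy cells in the unresponsive class. We adopt rounding as part of a workable preparation, without claiming that it helps on its own.

Dissection will take place under infrared light in oxygenated Ringer, with 0.4 mM MgSO4 supplementing the base 2 mM. Orientation will be sketched to avoid cutting a notch. Tissue will attach ganglion-cell-side down for about 30 minutes and receive normal Ringer at 37 °C.

We will log any advancing milky front and plot population flash responses against time before classifying units. Periods of suppression across the piece will be excluded and reported. Proportions will be calculated per bird, and a unit will be called unresponsive only if it fails to respond while its neighbours respond steadily.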